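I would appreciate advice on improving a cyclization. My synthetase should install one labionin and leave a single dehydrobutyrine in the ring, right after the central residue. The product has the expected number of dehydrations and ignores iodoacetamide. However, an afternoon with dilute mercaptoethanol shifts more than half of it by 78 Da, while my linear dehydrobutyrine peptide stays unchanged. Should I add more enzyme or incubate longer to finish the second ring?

The customary reasoning assigns any readily formed adduct to leftover dehydroalanine, because the linear control shows that dehydrobutyrine (Dhb) is slow. Its flaw is the assumption that Dhb stays slow after cyclization. Next to labionin's quaternary carbon, it can become a much better thiol acceptor, perhaps because the ring bends it toward the product's geometry. Your second ring may already be finished.

Before changing the enzyme reaction, hydrolyze some untreated product, derivatize it and use LC-MS to distinguish labionin from lanthionine. This is the deciding experiment, since both give the same peptide mass and resist iodoacetamide. Look also for suppressed fragmentation across the rings.

Then repeat the labeling with 10 µM peptide and 10 mM mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. Activated Dhb might give roughly a third adduct after one hour and a clear majority after five, although those expectations come from only one scaffold.

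If the crosslink is labionin and one adduct grows steadily, keep your present protocol. Optimize it if you find substantial lanthionine.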